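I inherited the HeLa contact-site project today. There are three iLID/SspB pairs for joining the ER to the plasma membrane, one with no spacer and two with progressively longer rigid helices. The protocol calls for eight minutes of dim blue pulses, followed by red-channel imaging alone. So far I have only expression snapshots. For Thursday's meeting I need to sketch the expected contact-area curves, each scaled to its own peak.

My instinct says shortest holds longest, through higher effective concentration, but that is backwards. I should draw the longest helix rising first, falling last and ending highest, with the middle one between. Peak scaling will hide its larger contacts but preserve that ordering. Perhaps reach recruits more tethers, though that is unproven.

I'll have to measure how far apart the curves lie. With expression and light matched, I'll fit recovery as A(t) = P + (A_peak − P)exp(−k_off·t), letting P float, then compare ln2/k_off and the share of induced area remaining. I'll keep filming until the plateaus hold steady.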